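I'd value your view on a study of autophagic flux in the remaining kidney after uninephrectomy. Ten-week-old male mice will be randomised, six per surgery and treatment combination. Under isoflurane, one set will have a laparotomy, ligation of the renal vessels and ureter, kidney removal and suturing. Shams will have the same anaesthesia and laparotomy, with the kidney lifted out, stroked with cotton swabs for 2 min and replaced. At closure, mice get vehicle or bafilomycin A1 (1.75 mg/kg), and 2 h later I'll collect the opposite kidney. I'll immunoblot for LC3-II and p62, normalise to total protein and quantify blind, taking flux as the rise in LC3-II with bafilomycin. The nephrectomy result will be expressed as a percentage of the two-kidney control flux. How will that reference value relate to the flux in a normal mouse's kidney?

Your reference kidney is untouched, but it belongs to a mouse that has just had abdominal surgery, so the timescales matter. Isoflurane largely washes out within minutes. Catecholamines and renal sympathetic activity rise within minutes, corticosterone climbs severalfold within roughly half an hour, and inflammatory signals build over one to several hours. An opened, anaesthetised mouse can also cool by a few degrees. Handling one kidney for two minutes adds renal reflexes that reach the other.

Against that, mTORC1 signalling can change within minutes, and autophagosomes turn over in tens of minutes. Your two-hour window therefore covers several rounds of turnover at the height of the surgical response, with no recovery period. Cooling alone might slow turnover by roughly 20 to 30% while it lasts. Stress can induce autophagy, so the direction is less certain than the disturbance, but raised glucose, injury-related growth signalling and cooling make me favour suppression. This needn't be extreme to matter. If normal flux were 100, sham 50 and nephrectomy 40, you would report 80% of control for a kidney running at 40% of normal.

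Bafilomycin delivery is a smaller concern. If perfusion is reduced and the block starts 20 minutes late, you lose about a sixth of the accumulation time. That would also lower apparent flux, although it should be similar in both operated groups.

I would expect your reference to be below normal kidney flux, possibly substantially, though only measurement can establish the size. The sham remains the right comparator for what kidney removal adds to surgery, but label the result as a percentage of sham, and don't read 100% as normal autophagy. Add unoperated mice given vehicle or bafilomycin at the same time of day, with matched food access, and keep the operated mice warm. Show the absolute LC3-II rises too, because a sham value near zero would make percentages meaningless.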